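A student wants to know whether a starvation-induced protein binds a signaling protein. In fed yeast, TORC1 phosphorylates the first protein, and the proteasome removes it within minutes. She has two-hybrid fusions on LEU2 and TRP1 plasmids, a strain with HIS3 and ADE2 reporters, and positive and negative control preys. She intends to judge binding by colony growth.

**1. Why would the usual dropout plates fall short, even with rapamycin added?**

Their nutrients switch on destruction of the prey, so a true binding pair may never activate the reporters. Rapamycin inhibits TORC1 and can preserve such a protein at 200 ng/mL, but that dose arrests growth. Lowering it enough to obtain colonies may let degradation continue. She should first block the proteasome itself, which spares the prey even after phosphorylation and can be done at a dose that allows growth.

**2. How should she carry out the assay?**

The essential change is agar containing 75 µM MG-132, 0.003% SDS and 0.5% DMSO. She autoclaves three synthetic dextrose agars, namely −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Testing the reporters singly helps preserve weak signals. After cooling them to about 55°C, she mixes into each liter 5 mL of 15 mM MG-132 (7.1 mg/mL in DMSO) and 0.3 mL of 10% SDS. The detergent must stay, because yeast otherwise admits the inhibitor poorly. A comparison set receives just solvent and detergent.

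She brings the test strain and both control strains to an OD600 of 1, spots a tenfold series of each on all plates, and incubates for three days at 30°C.

**3. What can she conclude?**

An interaction is indicated when the pair surpasses the negative control on one selective plate and the two grow alike on −Leu/−Trp. Seeing this only with inhibitor suggests that degradation concealed it. MG-132 affects many proteins, so she should confirm binding in vitro.

Evidence for the recipe is limited. If it slows the controls relative to the comparison set, she should use less, and a negative is convincing only if an immunoblot shows increased prey. She should not expect it to fix poor expression, a misoriented fusion or vacuolar breakdown.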